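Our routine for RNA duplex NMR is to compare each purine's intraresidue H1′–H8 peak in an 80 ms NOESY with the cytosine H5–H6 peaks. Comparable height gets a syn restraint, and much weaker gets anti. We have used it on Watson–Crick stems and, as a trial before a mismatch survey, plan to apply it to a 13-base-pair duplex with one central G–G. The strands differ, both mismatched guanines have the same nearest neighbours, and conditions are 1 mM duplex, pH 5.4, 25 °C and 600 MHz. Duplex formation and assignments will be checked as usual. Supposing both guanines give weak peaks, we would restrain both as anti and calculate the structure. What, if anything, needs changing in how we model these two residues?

Your test rests on a sound distance contrast. H1′–H8 is about 2.5 Å in a syn purine, close to the cytosine H5–H6 distance, and about 3.8 Å in an anti one, giving roughly a twelfth of the intensity. Spin diffusion at 80 ms should not erase that difference, and your usual checks cover duplex formation and assignment.

Reading height as distance, however, assumes one conformation and similar linewidths. A G–G mismatch commonly pairs with one guanine syn and the other anti. Because yours have the same nearest neighbours, neither has an obvious reason to be the syn partner, so I would expect syn–anti and anti–syn forms in comparable amounts. Having different strands makes the guanines distinguishable, but does little to favour either form.

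Each guanine would then be syn about half the time. With fast exchange, its peak would have a little under half the reference volume. With intermediate exchange, which is plausible given the large shift changes on flipping, broadening could lower its height into your anti range. With slow exchange, the intensity would be divided between two sets of resonances. Two weak peaks could therefore come from a pair that is almost never anti–anti, and the calculation could satisfy your incorrect restraints without obvious violations.

I would therefore not restrain either guanine as anti on this evidence. Keep your routine for the stems, but leave these two glycosidic angles unrestrained while you compare their H8 linewidths and integrated H1′–H8 volumes with stem guanines at a few temperatures. Broadening, splitting on cooling or intermediate volumes would support exchange, in which case calculate separate syn–anti and anti–syn models, without forcing either to satisfy all the averaged mismatch NOEs. Reserve anti–anti for lines that stay sharp with volumes that stay at the anti level.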